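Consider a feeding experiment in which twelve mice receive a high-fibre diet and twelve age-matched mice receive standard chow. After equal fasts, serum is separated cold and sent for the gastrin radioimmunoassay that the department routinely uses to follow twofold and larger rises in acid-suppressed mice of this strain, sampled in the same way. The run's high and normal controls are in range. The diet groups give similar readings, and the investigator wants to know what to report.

Most people would first compare the groups on a log scale and report a fold change with its confidence interval. Here that is the right course.

Similar readings can mislead when an assay, particularly one designed for humans, has never been shown to detect raised gastrin in mice. It may give a fine standard curve while missing a real elevation, so it must first be tested on mice known to have high gastrin. This radioimmunoassay, however, already detects modest rises in the same strain under the same sampling conditions. Its routine controls are sufficient, and they have passed.

Take the natural logarithm of each animal's concentration and calculate d, the fibre mean minus the chow mean. Its standard error is SE = √(s₁²/12 + s₂²/12), where s₁ and s₂ are the standard deviations of the logged values. Report exp(d) with the 95% interval exp(d ± t × SE), using Welch's degrees of freedom for t. If the interval includes one, state that no difference was detected, and use its limits to show how large an effect remains plausible.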